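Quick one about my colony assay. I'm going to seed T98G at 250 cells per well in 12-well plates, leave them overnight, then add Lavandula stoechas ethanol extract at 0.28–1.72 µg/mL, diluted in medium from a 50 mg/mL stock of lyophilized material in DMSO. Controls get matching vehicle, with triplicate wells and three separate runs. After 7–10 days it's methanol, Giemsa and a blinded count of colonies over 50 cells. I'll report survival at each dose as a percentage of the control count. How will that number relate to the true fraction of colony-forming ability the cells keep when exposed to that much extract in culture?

The solvent deserves the first look, because sparsely seeded cells can be more sensitive than a confluent culture. Diluting 50 mg/mL to 1.72 µg/mL is about 29,000-fold, leaving roughly 0.003% DMSO at the top dose. Effects on growth generally need several tenths of a percent, around a hundred times more, and the controls receive matching vehicle anyway. The extraction ethanol is essentially gone after lyophilization. Neither solvent should distort the baseline.

The medium and plastic come next. Lipophilic constituents can bind serum or surfaces, and some plant phenolics generate peroxide in medium. Serum binding is part of exposure to a stated dose in culture, however, and under 2 µg/mL of crude extract supplies at most a few micromolar of phenolics. Peroxide is therefore unlikely to dominate, particularly with serum and any pyruvate present. The cells attach before dosing, so the extract cannot interfere with initial plating, while methanol and Giemsa arrive only after colonies have formed and should treat all wells alike.

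The remaining concern is space. A well offers roughly 3.8 cm², and a rough plating efficiency of 20–50% would give 50–125 colonies. T98G cells spread widely, so some control colonies could touch by day ten, lowering the control count and slightly inflating survival. Substantial bias would require widespread merging, which would be obvious and can be avoided by fixing all wells together while the colonies remain distinct.

The percentage should therefore be a good estimate of the true fraction of colony-forming ability retained, within ordinary counting error. Dividing by the vehicle count corrects for plating efficiency because every well receives the same number of cells. The figure describes continuous exposure at the nominal extract concentration, and it includes both killing and growth inhibition sufficient to keep a colony below the 50-cell threshold.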